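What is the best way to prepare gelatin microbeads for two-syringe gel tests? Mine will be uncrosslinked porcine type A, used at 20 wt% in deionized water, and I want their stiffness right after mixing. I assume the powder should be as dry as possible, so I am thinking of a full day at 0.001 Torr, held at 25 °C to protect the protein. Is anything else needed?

Your reading comes from dry beads taking up water and forming a gel while you push them back and forth. Mixing lasts less than two minutes, so anything that holds up hydration shows up as a softer gel.

Your proposed drying does exactly that. Even at 25 °C, high vacuum leaves the powder about six times slower to absorb a droplet. The beads can still gel, but they get there later.

Use air instead. Give a thin layer of washed beads 24 hours in a ventilated spot at 25 °C and around 25% relative humidity, and cap the vial without evacuating it. Test for residual solvent separately if you care about it.

Then connect a syringe holding 400 mg to one holding 1.6 mL of water, with the air pushed out. Do 100 round trips at one per second and measure right away on parallel plates at 25 °C, 1 Hz and 0.5% strain.

Powder that has already been vacuum-dried is usable after a 60-minute soak, when it performs much like soaked air-dried powder. For your immediate test, air-dry it.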